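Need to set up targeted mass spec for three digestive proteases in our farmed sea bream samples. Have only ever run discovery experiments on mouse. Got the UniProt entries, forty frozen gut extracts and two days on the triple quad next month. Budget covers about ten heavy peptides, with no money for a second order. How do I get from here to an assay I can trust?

Confirm peptides in your own extracts before ordering the heavies. A UniProt entry can contain errors or differ from your stock, and one wrong residue can make a heavy useless.

- Run discovery on a pooled digest now, searching the sea bream proteome to distinguish isoforms. Denature in hot SDS and use S-Trap cleanup, because these proteases digest themselves.
- From those you detect, choose three unique, fully tryptic peptides per protease, 7 to 20 residues long, avoiding methionine and activation peptides. Order promptly with labelled lysine or arginine, quantified if you need absolute amounts.
- On day one, optimise three or four transitions each in Skyline, then check linearity, quantification limits and replicate digests, aiming for CVs below 20%.
- On day two, run all forty, equally spiked and randomised, on a 20-minute method with regular pools and blanks.

Trust peaks that coelute with their heavies and match their transition ratios. If discovery time is unavailable, outsource that one run.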